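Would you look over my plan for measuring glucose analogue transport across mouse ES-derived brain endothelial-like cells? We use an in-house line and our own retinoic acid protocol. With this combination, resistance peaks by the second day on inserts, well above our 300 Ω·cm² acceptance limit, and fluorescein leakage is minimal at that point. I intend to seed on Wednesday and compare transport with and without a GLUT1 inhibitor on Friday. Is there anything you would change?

Friday is the right day. The timing concern with mouse ES-derived barriers arises when resistance is still climbing at the time of the assay. That happens with ESC-D3 cells under one retinoic acid protocol, where tightening takes roughly a week and a two-day experiment catches an incomplete layer.

Your line reaches a high peak by day 2 and lets little fluorescein through, so its barrier has already formed. Five more days of feeding would only take you past that peak.

Use your normal coating, seeding density and medium. On Friday, measure each insert, subtract the resistance of a coated blank without cells and multiply by the growth area. Keep those at or above 300 Ω·cm², and divide them so that the inhibitor and vehicle groups start with similar resistance. Add the glucose analogue, sample the lower wells at set intervals and compare the transport rates. Include your usual leakage control in both groups, so that you would notice if the inhibitor disturbed the layer. Go ahead and seed on Wednesday.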